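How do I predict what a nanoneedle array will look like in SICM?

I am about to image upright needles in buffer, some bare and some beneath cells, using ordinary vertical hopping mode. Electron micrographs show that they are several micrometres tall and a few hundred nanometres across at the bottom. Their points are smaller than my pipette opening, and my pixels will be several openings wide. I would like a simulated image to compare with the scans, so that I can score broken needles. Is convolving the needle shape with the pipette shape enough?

No, because convolution assumes that the pipette stops at whatever it meets. It predicts broad peaks of full height, whereas your bare needles may not appear at all. The instrument records a height only when the current falls to the setpoint, and a wall almost parallel to the pipette leaves that current nearly unchanged. The approach then continues toward the substrate.

Start with the wall angle from vertical, arctan[(base width − tip width)/(2H)], for needle height H. A 6 µm needle narrowing from 500 nm to 80 nm gives about 2°. With an angle of a few degrees, and an apex no wider than the aperture and well below the pixel spacing, expect an almost featureless image. A denser grid only helps you hit the apex.

The remedy is to lean the pipette, together with its hopping axis, so that it points more squarely at the walls. Roughly 33° above the substrate is a reasonable starting value for this angle, θ.

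For isolated needles, hops must exceed H/sin θ, and shadows will extend H/tan θ. These planning estimates come to about 11 µm and 9 µm for the example above. Rotate the sample for another view of whatever is hidden.

Your raw images will show steps. Correct their slope and transform them to substrate coordinates before measuring. Taking w back along the pipette and u perpendicular and upward, use height = w sin θ + u cos θ. Compare the resulting shapes and spacing with your micrographs, and scan a calibration grid at that angle, since noise may be higher.

Be careful when scoring cells, too. A low bump could be a broken needle, or membrane around an intact one whose protruding tip went undetected.

Support for all this is still limited. No threshold angle is known, and the pipette might touch needles sideways. Test your aperture, setpoint and pixel size on a known array, and examine it for breakage afterward.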